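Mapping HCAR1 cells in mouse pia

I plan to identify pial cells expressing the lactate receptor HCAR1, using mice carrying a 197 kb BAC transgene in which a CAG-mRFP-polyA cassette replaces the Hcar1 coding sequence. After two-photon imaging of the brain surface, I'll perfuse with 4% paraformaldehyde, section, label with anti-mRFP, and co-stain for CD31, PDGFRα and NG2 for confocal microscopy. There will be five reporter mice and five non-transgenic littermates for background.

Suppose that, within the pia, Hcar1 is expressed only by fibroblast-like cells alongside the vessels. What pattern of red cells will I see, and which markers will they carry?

The key question is whether mRFP and endogenous Hcar1 answer to the same controls. A large BAC normally supplies the gene's regulatory context, but your cassette brings its own promoter. CAG is a strong, broadly active enhancer and promoter combination that needs no help from Hcar1 sequences. For the reporter to be faithful, the surrounding DNA would have to silence CAG in every Hcar1-negative cell while sparing the fibroblasts. Integration effects may make expression patchy, but are very unlikely to make it that selective.

Your non-transgenic littermates won't correct this. They reveal autofluorescence and nonspecific antibody binding, but lack the cassette, so they will be dark and make misplaced, genuine mRFP look convincingly specific.

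With the construct as described, I expect widespread red cells, possibly in a mosaic. They should include the PDGFRα-positive fibroblast-like cells beside vessels, but also CD31-positive endothelium, NG2-positive pericytes and smooth muscle, and cells with none of these markers, such as macrophages. The underlying brain will probably be labelled too. Brightness will reflect CAG activity and won't identify the cells expressing HCAR1.

Check the construct map first, to establish that CAG really remains in the line. If it does, use a promoterless mRFP inserted at the Hcar1 start codon, or Hcar1 in situ hybridisation with your markers and knockout tissue as a control. Under your assumption, those would show vessel-associated cells that are PDGFRα-positive, CD31-negative and largely NG2-negative.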